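In human 293FT and mouse neuro-2A cells two days after plasmid transfection, targeting an abundant transcript with DjCas13d typically changes the expression of hundreds of other genes, compared with a control guide. With the same spacer, hfCas13d changes far fewer and gives broadly similar knockdown. Results differ between labs, however, so check this ranking in your own cells.

It is tempting to treat these high-fidelity enzymes as interchangeable, or to choose by intact rRNA or slightly better knockdown. But DjCas13d can disturb the transcriptome even when rRNA looks intact or its own protein level holds steady, so you could mistake its side effects for consequences of losing your target. The likely explanation is that DjCas13d cuts more bystander RNA once it binds its target, although a cellular response to the target-bound enzyme could also account for many changes.

1. Use hfCas13d by default for abundant targets, even at the cost of a little knockdown. It can still change some genes, and with very abundant transgenes it sometimes lowers an untargeted reporter or produces extra rRNA bands.

2. Check both enzymes with your target and delivery method, in at least three replicates. Give each the same targeting spacer and, separately, a non-targeting one, using that enzyme's own direct repeat. Co-express untargeted mCherry as a separate gene. At 48 hours, measure knockdown by qPCR and each enzyme's drop in mCherry against its own control. Keep hfCas13d if its knockdown is adequate and it lowers mCherry no more than DjCas13d does. Otherwise, go to step 3.

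3. Before adopting DjCas13d, compare both enzymes by RNA-seq, each against its own control guide. A normal mCherry signal does not prove specificity, and its sensitivity with endogenous targets is unproven.

4. Whichever enzyme you use, confirm key downstream hits with a method that does not use Cas13, especially if mCherry falls.

The gap between the enzymes holds for at least some endogenous transcripts and transgenes, from roughly 160 to 10,000 transcripts per million. Both enzymes reportedly cause little disturbance with weakly or moderately expressed targets, but any safe cutoff is unproven, and DjCas13d can change hundreds of genes even at the bottom of that range with little knockdown. For rarer targets, viral delivery, tissue or longer experiments, do not assume either enzyme is clean, and run the check under those conditions. Start with hfCas13d, and switch only if your own RNA-seq comparison favours DjCas13d.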